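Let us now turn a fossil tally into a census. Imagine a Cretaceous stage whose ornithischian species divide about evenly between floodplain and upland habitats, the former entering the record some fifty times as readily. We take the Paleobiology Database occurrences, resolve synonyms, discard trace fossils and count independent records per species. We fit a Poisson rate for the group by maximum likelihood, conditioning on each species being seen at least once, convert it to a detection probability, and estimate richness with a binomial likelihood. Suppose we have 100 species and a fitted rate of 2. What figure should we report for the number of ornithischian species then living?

Our model infers the missing species from how often the known ones recur, assuming that all share one rate. A rate of 2 gives a detection probability of 1 − e⁻², or 0.86, and hence about 116 species.

We might wonder whether unequal rates spoil this. Variation of up to 30% around the mean would lower the estimate by only a few percent, but a fiftyfold gap is another matter. With a floodplain rate near 2.1, the upland rate is about 0.04, so we detect roughly 88% of floodplain species and just 4% of upland ones. Our 100 species then comprise about 96 from the floodplains and four from the uplands. The fitted rate describes the floodplain fauna, and those few upland singletons barely disturb the fit.

We should therefore report 116 only as a lower bound. Taking the even split as given, we have about 110 species in each habitat, or roughly 220 in all. That doubling rests on our knowledge of the habitats, which the occurrence counts alone could not supply.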